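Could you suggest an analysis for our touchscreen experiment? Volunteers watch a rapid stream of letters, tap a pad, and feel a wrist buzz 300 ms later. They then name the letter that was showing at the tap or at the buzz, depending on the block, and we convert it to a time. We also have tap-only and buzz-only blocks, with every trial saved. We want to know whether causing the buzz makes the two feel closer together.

Each paired trial gives your volunteers two letters to remember, and they may sometimes name the wrong one. That moves both means inward by roughly the error rate times the delay. At 300 ms, a 5% rate would give 15 ms per event with perception unchanged, and subtracting baselines leaves it intact.

1. Express all reports relative to the tap, keeping those near the other event.
2. Fix each volunteer's normal densities, fTap and fBuzz, from their baseline means and variances, adding 300 ms for the buzz. This is the null model.
3. Fit (1 − p)fTap + p·fBuzz to tap reports and the reverse to buzz reports, sharing p.
4. Fit causal-inference models, which pull the two estimates together according to the inferred probability that the events are linked.
5. Compare AIC within each volunteer, treating gaps below about 2.5 as ties.

Plan now to report the group effect with and without people favoring the wrong-letter model. Because letters measure time coarsely, simulate your letter rate and trial counts to check that the models can be distinguished.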